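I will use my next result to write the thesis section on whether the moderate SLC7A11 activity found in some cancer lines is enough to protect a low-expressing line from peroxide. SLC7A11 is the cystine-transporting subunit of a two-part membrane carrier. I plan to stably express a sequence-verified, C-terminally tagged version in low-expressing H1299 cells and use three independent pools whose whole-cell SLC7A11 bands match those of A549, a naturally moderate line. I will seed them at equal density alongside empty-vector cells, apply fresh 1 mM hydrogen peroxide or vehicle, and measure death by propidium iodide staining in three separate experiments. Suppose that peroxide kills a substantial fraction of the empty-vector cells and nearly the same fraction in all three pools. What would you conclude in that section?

Equal killing would tempt me to write that moderate SLC7A11 activity is not enough for protection. But has moderate activity actually been supplied? What was matched to A549 is a band in a whole-cell lysate, which includes protein in the endoplasmic reticulum and vesicles as well as at the surface.

To import cystine, SLC7A11 must pair with SLC3A2 and reach the plasma membrane. Only one subunit is being added, and it has to share the existing partner with other transporters. H1299 may have enough, but that is unmeasured. The C-terminal tag could also disturb trafficking or transport, which sequence verification cannot exclude. The pools could therefore match A549 on a blot while importing little more cystine than empty-vector cells. With no extra cysteine for glutathione, they would die at the same rate even if true A549-level activity were protective.

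Do three independent pools help? They make an integration accident unlikely, and three experiments guard against a bad day. However, all share the same construct and host, so a failure of assembly or delivery would repeat in each.

Could the peroxide assay itself hide protection? Cells consume peroxide, so dose per cell matters, but equal seeding handles that. Fresh reagent and substantial killing show that the challenge worked, and provided death is short of total, there is room to see a rescue. I see no reason to reject the assay, though its answer applies to this dose.

In the thesis I would write that tagged SLC7A11, expressed at A549-like total abundance, did not detectably protect H1299 cells from 1 mM peroxide, and that the sufficiency of moderate activity remains unresolved. I am confident of that limit, without assuming that the construct is defective. Before making the stronger claim, I would measure erastin-sensitive cystine uptake in the pools, empty-vector cells and A549 side by side. Only if the pools rise to roughly the A549 rate would I call that activity insufficient under these conditions.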